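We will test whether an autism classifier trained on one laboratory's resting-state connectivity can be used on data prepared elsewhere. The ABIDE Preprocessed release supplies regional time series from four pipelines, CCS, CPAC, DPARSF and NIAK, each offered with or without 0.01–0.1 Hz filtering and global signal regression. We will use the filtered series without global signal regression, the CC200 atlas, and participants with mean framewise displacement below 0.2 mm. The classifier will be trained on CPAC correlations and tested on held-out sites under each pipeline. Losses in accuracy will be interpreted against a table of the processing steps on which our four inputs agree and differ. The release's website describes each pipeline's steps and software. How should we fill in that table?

Think about what the table has to support. If accuracy falls under one pipeline, you will blame the rows where it differs from CPAC and excuse the rows where it agrees. A false entry of agreement is therefore especially costly, and the website describes intended processing, whereas your classifier sees the delivered files.

Some entries are safe to copy. Software, registration method and slice timing correction can hardly be recovered from regional averages, so documentation is your best source. Motion selection should not distinguish the inputs if you use one participant list throughout. Site differences are also shared when every pipeline is tested on the same held-out people. A common atlas fixes the intended regions, with differences in their placement belonging under registration.

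The tempting entries are the two you selected by name. It seems natural to write that all four inputs lack global signal regression. Yet nuisance regression removes whatever resembles its regressors, and white matter, fluid or component-based regressors can carry much of the global fluctuation. Pipelines could therefore share that label while retaining quite different amounts of global signal, shifting nearly every correlation the classifier uses.

Filtering has a similar difficulty. The same nominal band can be implemented with sharp or gradual edges, drift removal acts as an additional high-pass filter, and regression after filtering can put unwanted frequencies back. Dropping or censoring volumes also changes the series being correlated. I cannot say that these four inputs differ materially in such ways, but their labels cannot show that they agree, and you already have the files needed to find out.

I would draft the table from the website, marking entries as documented, and fill the filtering and global signal rows from two measurements on matched participants. Compare power spectra, using each scan's actual length and repetition time, and compare the mean correlation between regions. Do this before looking at accuracy, and let the measurements prevail where they conflict with the labels. I am confident this is worth the small effort, although even a correct table will only suggest causes, because several steps change together.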